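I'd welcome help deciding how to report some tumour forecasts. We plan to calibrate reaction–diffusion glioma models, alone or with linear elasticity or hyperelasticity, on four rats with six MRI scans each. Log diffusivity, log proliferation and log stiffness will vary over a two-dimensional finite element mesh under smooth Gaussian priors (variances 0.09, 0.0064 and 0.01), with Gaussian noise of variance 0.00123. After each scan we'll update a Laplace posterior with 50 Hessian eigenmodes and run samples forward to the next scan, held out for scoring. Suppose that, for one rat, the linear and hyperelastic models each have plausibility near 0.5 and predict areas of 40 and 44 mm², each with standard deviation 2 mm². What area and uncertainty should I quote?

The natural summary is the plausibility-weighted mixture of the two forecasts. Its mean is 42 mm². Its variance is the within-model variance, 4 mm⁴, plus the variance between the model means, another 4 mm⁴, giving a standard deviation of about 2.8 mm². Quoting 2 mm² would leave out your uncertainty about which mechanics is right.

What could upset this is the Laplace approximation, since both the spreads and the weights rest on treating a nonlinear model's posterior as Gaussian. That would matter if the posterior were strongly skewed or had several modes. Your priors, however, have log standard deviations of 0.3, 0.08 and 0.1, allowing roughly 30% variation in diffusivity and 10% or less in the others, and the scans narrow the influential directions further. Over such ranges these smooth models should respond nearly linearly, and running samples through the full model retains the nonlinearity in the forecast itself.

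The two models also share their data, priors and most of their structure, so errors in their evidence should partly cancel. Even if the true weights were 0.7 and 0.3, the mean would move only 0.8 mm² and the standard deviation would still be about 2.7 mm².

The mixture therefore holds. Quote 42 mm² with a standard deviation of 2.8 mm², or a 95% predictive interval of roughly 37–47 mm², and list the two component forecasts and their weights alongside.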